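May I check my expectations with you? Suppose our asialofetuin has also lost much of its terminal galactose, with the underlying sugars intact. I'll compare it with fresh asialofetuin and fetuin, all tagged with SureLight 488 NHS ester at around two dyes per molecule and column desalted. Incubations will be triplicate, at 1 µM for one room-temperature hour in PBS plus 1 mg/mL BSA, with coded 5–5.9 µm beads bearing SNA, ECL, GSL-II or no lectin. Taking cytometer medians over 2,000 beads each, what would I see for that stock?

Your cytometer reports labelled protein held on each bead. SNA recognises α2,6-linked sialic acid, ECL recognises terminal Galβ1,4GlcNAc, and GSL-II recognises the terminal GlcNAc uncovered when N-glycans lose galactose.

The dye could conceivably obstruct binding or make the protein sticky. However, NHS esters label protein amines, and two dyes are very unlikely to mask three branched N-glycans. All three preparations are similarly labelled, and the lectin-free beads would reveal stickiness.

Binding may also approach saturation at 1 µM, so the remaining galactose could keep ECL higher than its abundance suggests. That could soften the drop, but would not hide the newly exposed GlcNAc.

Expect your stock to give clearly higher GSL-II than either reference, ECL below fresh asialofetuin but probably above background, and SNA near background, like fresh asialofetuin. Fetuin should be high on SNA and low on the other two, and lectin-free beads should stay low throughout. Had no galactose been lost, the stock would match fresh asialofetuin, with high ECL and little GSL-II. The GSL-II gain is thus your clearest evidence, though the medians will not directly give the percentage lost.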